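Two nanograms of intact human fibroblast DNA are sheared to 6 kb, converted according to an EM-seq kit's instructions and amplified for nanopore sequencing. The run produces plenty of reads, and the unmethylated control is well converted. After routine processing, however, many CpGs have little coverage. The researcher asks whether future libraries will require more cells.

**What would a quick verdict of "too few cells" get wrong?** It would overlook templates lost during preparation. The kit denatures DNA in 20% formamide at 85 °C, which probably breaks many long strands. Only strands intact from adapter to adapter amplify, so plentiful reads may represent few original molecules.

**How should the next library be made?** Recover the DNA from the post-protection cleanup in 6.6 µL and mix in 13.4 µL formamide. Give this roughly 67% mixture 10 minutes at 80 °C, then put it straight on ice. The added solvent more than makes up for the lower temperature. Assemble the 100 µL deamination in the same tube, as APOBEC remains active in 13.4% formamide. Purify and amplify as before.

**How would the researcher recognize an improvement?** Equal PCR cycles should give more library, and equal sequencing depth should reveal fewer duplicates and more covered CpGs. Support for the coverage gain is still thin, so these checks matter. Raw output may even dip, but control conversion should stay high.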